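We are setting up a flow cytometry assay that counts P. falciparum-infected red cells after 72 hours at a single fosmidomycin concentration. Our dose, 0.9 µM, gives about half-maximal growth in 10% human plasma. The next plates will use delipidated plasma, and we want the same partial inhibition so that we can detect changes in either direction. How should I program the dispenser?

Program a pilot titration centered on 0.3 µM before fixing the dose. Your present medium, though only a tenth plasma, supplies lipid that parasites salvage when isoprenoid synthesis is blocked. Geranylgeraniol is the likely contributor. Expect delipidation to make them about three times more sensitive, so 0.9 µM could push counts toward the floor even with healthy untreated controls.

Prepare whole and extracted plasma from each donor, and dialyze off the solvent. Restore palmitate and oleate to 30 µM each and cholesterol to 6 µM in the extracted medium. Dispense nine doubling doses from about 0.019 to 4.8 µM, widening the range if a plateau is missing. Acquire matched whole-plasma curves in the same session.

The threefold estimate rests on little evidence, so check the geometric mean of your whole-to-delipidated IC50 ratios and use the measured delipidated IC50 as your dose. Verify salvage with 5 µM geranylgeraniol over a higher drug range.

These plates will still permit some salvage, as would plates made with lipid-rich albumin.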